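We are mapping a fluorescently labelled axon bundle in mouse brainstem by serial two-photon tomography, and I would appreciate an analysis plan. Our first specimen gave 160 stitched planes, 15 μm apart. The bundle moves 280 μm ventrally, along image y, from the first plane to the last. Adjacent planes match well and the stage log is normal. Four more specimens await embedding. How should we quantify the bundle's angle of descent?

Change the embedding first. Planes that match their neighbours can still wander a few hundred microns over a stack, mostly along one axis, without the stage recording it. Your 280 μm therefore does not establish descent, and tissue registration cannot settle the matter.

1. Add fluorescent agarose spheres, about 90 μm in diameter, around the remaining specimens, enough for a few hundred per plane. A sphere's sections are concentric, which gives you a vertical reference.
2. Segment them, fit radial profiles for their centres and uncertainties σ, and discard poor fits. Pair nearest neighbours in successive sections.
3. For each pair, define r = (y_i − y_j) − (d_i − d_j). Set the first plane's offset d to zero and solve for the rest jointly by minimising Σr²/(σ_i² + σ_j²). Do likewise for x.
4. Report the descent as arctan[(Δy − Δd_y)/Δz].
5. Verify that held-out beads no longer lean.

The drift estimate comes from one instrument, and blade pressure is only its probable cause, so compare your own offsets with the cutting direction. Leave the first specimen's angle unconfirmed unless it has an independent reference.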